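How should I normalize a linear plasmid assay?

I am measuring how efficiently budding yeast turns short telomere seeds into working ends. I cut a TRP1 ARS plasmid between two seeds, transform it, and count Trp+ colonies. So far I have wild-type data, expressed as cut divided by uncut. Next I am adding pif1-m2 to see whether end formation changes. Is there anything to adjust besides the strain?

Dividing by the uncut plasmid is customary, but yours still contains seeds. Such a circle can give no pif1-m2 transformants despite being intact, leaving your ratio undefined. Even a partial loss would masquerade as better end formation.

Transform a parallel aliquot with an equal amount of seed-free TRP1 CEN/ARS plasmid, and divide by its colonies, adjusting both counts for dilution. Repeat wild type this way, since switching denominators rescales the results. The warning rests on one different vector, so compare both circles in both strains to check yours.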